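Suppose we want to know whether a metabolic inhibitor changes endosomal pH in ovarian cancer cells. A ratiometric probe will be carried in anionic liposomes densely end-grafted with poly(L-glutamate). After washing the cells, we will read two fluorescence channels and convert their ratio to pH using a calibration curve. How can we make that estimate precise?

Each channel reads N × b + B, where N is the amount of cell-associated probe, b its brightness at the local pH and B the background. Subtracting B and taking the ratio cancels N, but leaves the noise. When background noise dominates, a tenth as much probe means about ten times the relative error.

Precision therefore depends on association, which depends on attachment. Dense poly(L-glutamate) grafting divides association by about ten relative to bare liposomes in at least one line of ovarian cancer cells. Adsorbing the polymer onto a poly(L-arginine) layer multiplies it by about ten. Grafted hyaluronan, however, increases uptake in CD44-rich liver cancer cells, so each combination needs measuring.

Label bare, grafted and layered liposomes with a pH-insensitive dye, and give your cells 1 µg/mL lipid for 4 hours. Wash, read, subtract background using untreated cells and cell-free particle controls, and divide by brightness. Express each result relative to bare.

Finally, N includes surface-bound probe, which does not report endosomal pH. Layered particles tend to stay there, while bare ones are quickly internalised. Use bare liposomes as the default carrier for this inhibitor experiment.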